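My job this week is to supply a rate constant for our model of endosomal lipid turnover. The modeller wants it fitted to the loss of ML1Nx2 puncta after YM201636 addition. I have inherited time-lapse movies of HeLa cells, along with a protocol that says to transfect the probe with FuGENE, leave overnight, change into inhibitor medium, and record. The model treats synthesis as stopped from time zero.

That assumption needs the full dose in solution, and I cannot count on it. YM201636 can precipitate with transfection reagent left after one medium change, so continuing synthesis could distort my fitted rate. Vacuoles in the movies would settle nothing, since mild ones appear even at 100 nM. Nobody has established the loss well enough for me to correct for it. I will record again, rinsing all dishes at least three times with warm complete medium, dosing in fresh medium, and checking for particles against transfected vehicle cells before fitting anything.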